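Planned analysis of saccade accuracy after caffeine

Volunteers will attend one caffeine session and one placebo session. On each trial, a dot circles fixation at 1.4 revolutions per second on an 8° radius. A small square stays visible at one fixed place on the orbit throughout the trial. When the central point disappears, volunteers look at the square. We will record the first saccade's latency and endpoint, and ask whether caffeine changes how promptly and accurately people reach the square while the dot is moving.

We considered whether the dot's speed needs restricting. A restriction is needed when people aim at a revolving object and their endpoints stand for its position. Those saccades end inside the orbit even at easily tracked rates, and keeping amplitude near 85% of the radius means staying at or below roughly 20°/s. Our dot travels at about 70°/s.

However, our volunteers aim at the square, which is stationary and visible. Saccades to such a goal have largely normal amplitude, and their endpoints report that goal, which is exactly what we want to measure. The speed restriction therefore does not apply, and the dot will remain at 1.4 revolutions per second.

The analysis will proceed in the usual way. We will remove trials with blinks, lost gaze data or anticipatory responses, and calculate landing error as distance from the square's centre. Error and latency will enter separate mixed models, with treatment and session order as fixed effects and volunteer-specific intercepts and treatment slopes. We will report the caffeine effects with 95% confidence intervals.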